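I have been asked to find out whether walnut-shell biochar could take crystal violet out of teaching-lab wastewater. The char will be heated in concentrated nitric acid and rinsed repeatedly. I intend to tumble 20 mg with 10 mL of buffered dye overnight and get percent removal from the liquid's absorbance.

Ordinarily I would read one wavelength, but a displaced band would pass for removal, even after blanking. Nitric-treated char can brown solutions and shift some dyes, so this pairing needs checking. What would move the band? My guess is dye binding to released material, or perhaps leached ions or drifting pH.

I will prepare dye-free leachate under identical conditions, spin out the solids, verify pH, and spike a portion with known dye. After subtracting unspiked leachate, both spike and assay supernatant must match buffered dye in every measurable band's position and shape. Unless they do, and the spike reads true, I will report no percentage.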